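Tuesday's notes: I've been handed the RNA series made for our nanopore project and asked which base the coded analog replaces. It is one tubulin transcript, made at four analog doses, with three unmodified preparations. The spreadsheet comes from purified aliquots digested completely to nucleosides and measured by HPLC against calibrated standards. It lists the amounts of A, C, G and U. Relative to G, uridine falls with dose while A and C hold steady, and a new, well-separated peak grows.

I should report uridine as the replaced base, using the ordinary comparison of totals with the unmodified preparations.

Is there any reason to distrust a pooled answer of U? There would be if these were mismatch counts from R9.4.1 direct RNA reads called with Guppy. There, U is already error-prone and can take most of the additional errors when C is modified, possibly because neighboring bases share the pore. I would then need to correct each position against controls and see which bases dominate the most affected sites.

My numbers come from a complete digest, though. The nucleosides were separated before detection, so there are no sequence neighbors and no base-caller to shift the signal from one base to another. Less uridine means that something has taken its place.

I'll estimate the replaced fraction at each dose as 1 − (U/G in the sample) / (mean U/G in the controls), using the control spread to judge precision. Then I'll check that the new peak grows in step with that fraction and send the plot.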